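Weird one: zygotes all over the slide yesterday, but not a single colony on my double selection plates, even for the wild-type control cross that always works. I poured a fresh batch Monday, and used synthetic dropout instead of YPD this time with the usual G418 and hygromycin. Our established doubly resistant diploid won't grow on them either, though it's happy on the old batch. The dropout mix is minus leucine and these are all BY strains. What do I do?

Your plates lack leucine, and the standard BY strains (BY4741, BY4742 and their diploid) carry leu2Δ0, so they can't grow without it. Both parents have the same deletion, so mating doesn't complement it. That explains your established diploid failing too, and the zygotes suggest the crosses themselves were fine.

The simplest fix is to repour on YPD with your usual drugs, typically 200 µg/ml G418 and 300 µg/ml hygromycin, added once the agar has cooled to about 55°C. If you need synthetic medium, use complete mix or add leucine to about 100 mg/l. Also use nitrogen base without ammonium sulfate, with 1 g/l monosodium glutamate instead, because ammonium sulfate weakens selection by these drugs and can let unmated parents through. If you meant to select a LEU2 plasmid, check that a parent actually carries it.

You may not need to repeat the crosses. Replate any leftover mating mix, or replica plate from Monday's plates onto the old batch, as some cells should still be alive. That's fine for recovering diploids, but start again if you need efficiency numbers.

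Before relying on the new batch, streak the resistant diploid and both haploid parents on one plate. Only the diploid should grow within two or three days. Label the remaining dropout plates clearly so nobody else gets caught.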